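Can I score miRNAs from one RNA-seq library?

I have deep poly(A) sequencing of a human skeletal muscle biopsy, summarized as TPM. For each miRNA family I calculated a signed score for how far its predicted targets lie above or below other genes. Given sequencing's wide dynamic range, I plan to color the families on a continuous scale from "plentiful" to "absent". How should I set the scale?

Comparing genes within a sample gives evidence about miRNA abundance only when the targets are low. Families with high targets are not measurably less abundant than families scoring near zero. Once a miRNA is too rare to repress, having still less of it probably changes little. High-scoring sets also tend to carry long 3′UTRs with low GC content, so the score may describe those genes. Extra read depth removes neither issue.

Give the high and middling families the same gray, labeled "repression not detected". To decide which get color, keep genes above median expression and families with over 50 conserved targets among them. Compare each family's log TPM with that of all retained predicted targets, using Wilcoxon and Welch tests, both one-sided for a decrease. Color those reaching p < 0.1 in both as candidates. This is a loose screen that will miss some abundant miRNAs and flag some rare ones.

The direct support comes from array profiles. If you have spare RNA, assay miRNAs from all three groups and compare each extreme with the middle. An overall correlation could be driven wholly by the low-target families.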